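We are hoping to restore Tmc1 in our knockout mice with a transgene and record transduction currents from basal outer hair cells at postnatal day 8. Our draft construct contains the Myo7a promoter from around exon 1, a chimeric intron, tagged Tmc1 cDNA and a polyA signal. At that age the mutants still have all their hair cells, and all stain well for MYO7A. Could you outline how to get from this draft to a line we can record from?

Your draft would probably leave the very cells you want to patch unrescued. The exon 1 promoter reproduces canonical Myo7a expression, which is high in inner hair cells, low in apical outer hair cells and practically absent from basal ones. Your staining also detects other isoforms, apparently including one from a separate start site. Because the gradient belongs to the native transcript and persists in mature ears, neither the intron nor waiting longer is likely to fix it.

1. Rebuild the transgene as CAG, a floxed stop cassette, tagged Tmc1 and polyA.
2. Breed it onto the knockout with an early driver such as Atoh1-Cre. This is a conventional choice that still needs testing in your line.
3. Stain day 8 cochleae for the tag and MYO6, and image the apex, middle and base with identical settings.
4. For each turn, score inner and outer hair cells separately. Record the fraction tagged and divide tag intensity by MYO6, which is stable along the cochlea.
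5. Begin recording once basal outer hair cells themselves are reliably positive.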